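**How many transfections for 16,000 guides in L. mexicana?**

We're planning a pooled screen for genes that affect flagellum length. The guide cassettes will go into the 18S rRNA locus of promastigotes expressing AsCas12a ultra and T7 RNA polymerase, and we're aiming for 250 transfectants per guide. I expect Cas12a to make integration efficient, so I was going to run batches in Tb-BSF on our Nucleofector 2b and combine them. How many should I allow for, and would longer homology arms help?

Allow for a handful of cuvettes, but do them with the Lonza Basic Parasite Nucleofector kit. Cutting does help integration a great deal, yet with the same cut, machine and program, the kit protocol gets you around 20 times more L. mexicana transfectants per cell than Tb-BSF. That means about 1%, or a million per cuvette. Your target of 4 million would take something like 400 million cells, against 8 billion with your current plan.

Skip the longer arms. Once the locus is cut, 60 nt performs as well as 600 nt in Tb-BSF. Here is what I would do.

1. Make the library donor linear. PacI-cut pTB105, with the 350 nt arms it already has, is suitable.
2. Use crRNA-4 for the 18S cut, supplied as a T7-driven DNA template. Shifting to a neighboring guide can cost you a factor of hundreds.
3. Put 10 µg of each DNA into a total of 20 µL of ultrapure water per transfection.
4. Add that to 10⁸ cells freshly resuspended in 100 µL of the kit's reagent.
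5. Transfer the mixture to a cuvette from the kit and pulse once on X-001. Don't substitute your usual cuvettes or top up to 250 µL, because it's still an open question which of the changes provides the benefit.
6. Do this just once to begin with, and plate a dilution series for selection right after the pulse. Divide −ln(fraction of wells with no growth) by the input cells per well to get your efficiency.
7. Scale up to guides × coverage ÷ (10⁸ × efficiency) cuvettes.

Say 30% of wells were blank at 200 cells per well. That would be 1.2 ÷ 200 = 0.6%, and 4,000,000 ÷ 600,000 rounds up to seven cuvettes. Run the number your own plates call for, and sequence the selected population to check guide representation before you screen.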